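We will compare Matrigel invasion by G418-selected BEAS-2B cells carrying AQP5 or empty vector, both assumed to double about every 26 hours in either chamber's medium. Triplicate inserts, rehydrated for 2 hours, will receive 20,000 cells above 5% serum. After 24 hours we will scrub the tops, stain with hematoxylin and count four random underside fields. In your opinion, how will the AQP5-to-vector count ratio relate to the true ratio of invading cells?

The underside count reflects both the cells that crossed and any division before or after crossing. Could AQP5 cells simply multiply faster and so appear more invasive? That would require different growth rates, and here both lines double about every 26 hours in either medium. Over 24 hours, each population can expand by at most roughly 1.9-fold, and that shared factor essentially cancels in the ratio. Seeding, serum attraction, scrubbing and staining are also matched, while counting four random fields on triplicate inserts adds scatter without favouring either line. The AQP5-to-vector count ratio should therefore approximate the true ratio of invading cells, within sampling error.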